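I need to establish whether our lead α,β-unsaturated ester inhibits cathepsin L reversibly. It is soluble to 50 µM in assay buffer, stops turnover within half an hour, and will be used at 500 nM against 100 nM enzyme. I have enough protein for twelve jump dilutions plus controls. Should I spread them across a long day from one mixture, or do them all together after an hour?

Most people would ask about precipitation, but I'll be a hundredfold below the solubility limit. What bothers me more is deciding from one early look that a change cannot occur. A process that's merely behind schedule gives the same answer. Some mutant mice ignore an implantation signal on the standard day, yet respond a day later when the uterus is ready.

My latecomer would be permanent inactivation, probably a bond forming slowly inside the tight complex. Diluting first would free the enzyme, and I'd wrongly call our lead reversible.

So I'll take the long day, because rapid inhibition by a mild electrophile doesn't tell me when it becomes irreversible. Six samples get diluted 100-fold at 1 hour and six at 12, each set against vehicle aged equally long. If recovery heads towards zero, I'll provisionally report slow inactivation. Calling it reversible will require substantial, similar recovery at both times.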